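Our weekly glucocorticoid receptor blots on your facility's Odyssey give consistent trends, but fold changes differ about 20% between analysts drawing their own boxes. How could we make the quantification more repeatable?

The best fix is a shared analysis template with a fixed box size and one background method. Background is the likeliest source of your 20%, because local subtraction uses the pixels bordering each box. Moving an edge onto a smear or neighboring band changes what is subtracted, and weak bands suffer most.

In Image Studio, make one rectangle that encloses the broadest GR band with a small margin, then copy it to every lane, allowing analysts only to center it. Start with median background and a three-pixel border, top and bottom. If other bands sit directly above or below, use right and left instead, provided the gaps between lanes are clean. Export Signal, which is background corrected, rather than Total.

Next, agree on what counts as GR. It runs at around 90 to 95 kD and can appear as a doublet or broaden with phosphorylation, so one person may include a shoulder that another omits. For total GR, I'd include both closely spaced bands and put an annotated example in the protocol. Standardize display settings too, since contrast changes where people see edges even though it leaves the data untouched.

Apply equally strict rules to the loading control, whose error also enters every ratio. A total protein stain such as Revert, measured over a fixed span of each lane, is usually more dependable than one housekeeping band. Load your untreated control in duplicate, because every fold change depends on it, and include an aliquot of pooled lysate to track weekly drift.

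To test the procedure, have everyone reanalyze the same three or four scans with treatments hidden. Agreement within 5 to 10% is a reasonable target. If differences persist, compare GR, background and loading values separately to find the source. Disagreement confined to faint bands calls for more signal, within the linear range. For crowded or distorted lanes, use lane profiles with a fixed baseline rule, or have one blinded analyst measure each whole study.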